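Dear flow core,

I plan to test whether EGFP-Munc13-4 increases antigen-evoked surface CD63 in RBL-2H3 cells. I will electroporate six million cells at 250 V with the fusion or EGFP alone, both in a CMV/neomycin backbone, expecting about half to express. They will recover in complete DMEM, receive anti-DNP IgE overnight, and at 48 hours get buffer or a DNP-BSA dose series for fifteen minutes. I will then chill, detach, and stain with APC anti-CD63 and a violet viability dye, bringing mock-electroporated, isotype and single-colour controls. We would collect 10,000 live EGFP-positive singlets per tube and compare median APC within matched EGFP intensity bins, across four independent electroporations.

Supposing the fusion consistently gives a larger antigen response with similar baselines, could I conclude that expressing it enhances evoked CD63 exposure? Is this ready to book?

Counting cells first, I would expect six million to leave roughly two to three million after electroporation, with some regrowth by 48 hours. If half express, eight to ten tubes would each contain around 100,000 positive cells before handling losses. Even if the larger fusion construct expresses severalfold less often, 10,000 events looks achievable. Transient expression should persist at two days, so no selection is needed.

I next wonder whether the two constructs can be compared fairly. The fusion is roughly 150 kDa against 27 kDa for EGFP and will probably be dimmer. However, each molecule carries one fluorophore, and transient expression usually spans a hundredfold range or more, so matched bins should overlap adequately. Both groups share the backbone and electroporation stress. EGFP contributes almost nothing to the APC channel, and the single-colour controls and viability gate cover spillover and staining of internal CD63 in dead cells.

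Timing also seems sensible. Degranulation develops over several minutes, so fifteen minutes should capture most of it, and chilling greatly slows further trafficking during detachment. Exhausting the releasable granules at high antigen would tend to hide an enhancement, and the dose series covers weaker stimulation. Limiting antibody or epitope loss during detachment would likewise tend to shrink a difference rather than create one specific to the fusion and antigen.

Finally, I consider what the signal means. Greater surface CD63 could reflect more fusion events, more CD63 per granule or slower retrieval. That would matter if you claimed a particular mechanism or greater mediator release, but each is compatible with enhanced evoked exposure. Similar buffer baselines argue against a simple constitutive increase.

I would book this and go ahead as planned. With a consistently larger response across the four electroporations, I am fairly confident that the risk of an artefact is low, and you could conclude that expressing EGFP-Munc13-4 enhances antigen-evoked surface CD63 relative to EGFP alone in these cells at fifteen minutes.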